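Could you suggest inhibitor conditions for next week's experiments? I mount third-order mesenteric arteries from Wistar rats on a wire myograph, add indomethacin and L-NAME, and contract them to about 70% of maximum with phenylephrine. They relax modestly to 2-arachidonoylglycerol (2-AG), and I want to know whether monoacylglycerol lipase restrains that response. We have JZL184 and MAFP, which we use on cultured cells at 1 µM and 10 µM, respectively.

Use 300 nM JZL184 or 30 nM MAFP, given 40 minutes before 2-AG. Above those levels, either drug can relax these arteries itself, so your cell culture doses could imitate an enhanced response. Both bind covalently, which lets inhibition build during the wait.

The exact threshold is poorly documented, so first follow contracted segments with inhibitor alone or vehicle for the length of a full curve. If the inhibitor lowers tension, use less, because extra phenylephrine only hides the problem. If 2-AG responses are unchanged, incubate longer or verify enzyme inhibition before increasing the dose.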